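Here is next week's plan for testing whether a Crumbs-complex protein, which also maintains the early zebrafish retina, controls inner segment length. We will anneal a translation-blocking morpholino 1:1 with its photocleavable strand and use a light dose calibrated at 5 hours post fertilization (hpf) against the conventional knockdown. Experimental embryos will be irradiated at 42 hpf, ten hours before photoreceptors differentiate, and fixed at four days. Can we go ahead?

One thing to examine is that your target has already been doing another job in the same tissue when you stop its synthesis. A cell that is already equipped can live off its reserves, and nothing looks wrong until they fall below what it needs.

Your calibration will show that the lamp releases enough morpholino, but it cannot tell you how soon a 42 hpf retina runs short of the protein. What was made for the early epithelium will probably still be available when inner segments start to form. Their lengths would then understate the gene's importance, perhaps so much that you would report no late requirement at all.

Ten hours sounds generous, but for photoreceptor polarity proteins it produces little or no phenotype. Give the knockdown most of a day by irradiating at about 30 hpf, which largely spares layering with other polarity proteins and may do so with yours. The shortest adequate lead isn't established, so in the first run include 24 and 36 hpf groups, and retain 42 only as the late end of the series. Keep injected, unirradiated siblings to the end, stain a sample from each group for the protein at 52 hpf, and count photoreceptors before interpreting their shape. Then adopt the latest irradiation that reliably shortens inner segments in a properly layered retina.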